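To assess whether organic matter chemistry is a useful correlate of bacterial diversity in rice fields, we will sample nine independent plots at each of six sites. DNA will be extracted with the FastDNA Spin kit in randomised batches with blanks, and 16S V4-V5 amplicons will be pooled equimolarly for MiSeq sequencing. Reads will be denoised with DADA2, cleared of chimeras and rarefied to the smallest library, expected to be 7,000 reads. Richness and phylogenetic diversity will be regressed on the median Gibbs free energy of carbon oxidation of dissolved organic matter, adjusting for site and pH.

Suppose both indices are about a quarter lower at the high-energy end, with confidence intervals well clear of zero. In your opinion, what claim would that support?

A depth of 7,000 reads is shallow for paddy soil, which holds thousands of bacterial taxa. Many rare ones will be missed, so both indices describe the diversity detectable at that depth. For this to create a false trend, detection would have to worsen along the energy gradient for technical reasons. Randomised extraction, equimolar pooling and rarefaction to a common depth leave little room for that, particularly for a difference as large as a quarter. Shallow sampling more often compresses richness differences than inflates them. A less even community would also yield fewer taxa per 7,000 reads, but that is itself a real loss of diversity.

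The design suits the question. There are 54 independent plots, and adjusting for site means that the slope reflects differences among plots within sites, so it cannot simply come from one unusual location. Adjusting for pH deals with the best established competing predictor of soil bacterial diversity.

I would therefore accept the claim that the median Gibbs free energy of carbon oxidation is a useful negative correlate of bacterial diversity in these rice fields, beyond site and pH. Plots whose dissolved organic matter is less thermodynamically favourable to oxidise have about 25% lower richness and phylogenetic diversity at standardised depth. The direction of causation remains open, since bacteria both consume and produce this material, but the stated aim was to establish a correlate, and this result would do so.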